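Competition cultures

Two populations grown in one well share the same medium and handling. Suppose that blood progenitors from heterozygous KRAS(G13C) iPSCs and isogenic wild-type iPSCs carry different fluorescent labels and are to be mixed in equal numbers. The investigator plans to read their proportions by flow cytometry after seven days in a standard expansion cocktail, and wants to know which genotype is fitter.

A competition ranks genotypes only in the medium used. Among iPSC-derived blood progenitors, KRAS(G13C) heterozygotes cycle more and die less than wild type in SCF plus FLT3L, yet produce fewer cells than wild type when IL-3 is present. A single cocktail containing IL-3 therefore conceals the mutant's advantage.

Divide each starting mixture among SCF/FLT3L, SCF/FLT3L/IL-3 and SCF/TPO/FLT3L/IL-3. Reasonable starting doses are 10 ng/ml for IL-3 and 50 ng/ml for each other factor. Include unmixed wells, since neighboring cells may influence each other. At harvest, add counting beads, because a rising proportion cannot distinguish expansion of one population from loss of the other. Within each label, measure cycling by EdU with a DNA stain, and death by sub-G0/G1 fraction and Annexin V/7-AAD.

Laboratories differ in their findings, so establish the direction for the pair at hand over at least three independent differentiations. Expect the mutant share to rise without IL-3 and fall with it, and assign each medium its own fitness ranking from the observed counts.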